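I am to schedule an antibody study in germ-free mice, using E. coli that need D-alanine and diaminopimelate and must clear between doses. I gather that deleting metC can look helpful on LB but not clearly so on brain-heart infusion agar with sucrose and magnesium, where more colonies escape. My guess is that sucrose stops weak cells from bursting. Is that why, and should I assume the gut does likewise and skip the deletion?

The roughly tenfold rise in D-alanine-independent colonies does occur in some strains, but my explanation is only a candidate. Nutrients in the infusion could also be responsible, so I can't predict the gut from it. Deleting metC does make clearance of the doubly dependent strain more consistent in germ-free mice.

I'll measure selective over fully supplemented counts on both agars, confirm escapees by restreaking under the same selection, and plan around the higher frequency. I'll keep the deletion for now and set dosing intervals after testing clearance in our mice.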